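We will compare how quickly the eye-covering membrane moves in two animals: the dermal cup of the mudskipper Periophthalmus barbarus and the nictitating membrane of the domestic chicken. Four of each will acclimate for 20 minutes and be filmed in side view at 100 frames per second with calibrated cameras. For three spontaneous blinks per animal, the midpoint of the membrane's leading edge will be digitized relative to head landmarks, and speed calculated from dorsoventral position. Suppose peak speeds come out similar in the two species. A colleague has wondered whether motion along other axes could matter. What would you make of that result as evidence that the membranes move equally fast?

Let's draw each eye from the side and add an arrow for the moving edge. In the mudskipper, the eye sinks and the dermal cup comes up over it, so the action is mainly dorsoventral. In the chicken, the nictitating membrane starts at the front corner of the eye and sweeps backwards across the cornea, somewhat obliquely. Its arrow is mainly fore-aft.

Now we keep only the vertical part of each arrow. If the mudskipper's edge travels within 20 degrees of vertical, we retain at least 94% of its speed. If the chicken's edge travels, for illustration, 15–30 degrees from horizontal, we retain only about a quarter to a half. The error therefore does not cancel between species, and it is large enough to make a severalfold difference look like equality. Movement towards the camera over the curved cornea adds some further loss, probably a smaller one.

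We should also look at timing. The chicken's sweep takes roughly tens of milliseconds, so 100 frames per second gives us only a few positions, and its peak will be smoothed. The slower mudskipper blink is better sampled. This could further understate the chicken's speed, although the choice of axis is the main problem.

So we cannot take similar dorsoventral peaks as evidence of equal speed. They would most likely mean that the chicken's membrane is considerably faster, perhaps by roughly two to four times, depending on its actual path. We should reanalyse the videos using both coordinates and calculate speed along each edge's trajectory relative to the head. If the chicken's sweep spans only a few frames, we should refilm at around 500 frames per second, ideally with a second view to capture depth.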